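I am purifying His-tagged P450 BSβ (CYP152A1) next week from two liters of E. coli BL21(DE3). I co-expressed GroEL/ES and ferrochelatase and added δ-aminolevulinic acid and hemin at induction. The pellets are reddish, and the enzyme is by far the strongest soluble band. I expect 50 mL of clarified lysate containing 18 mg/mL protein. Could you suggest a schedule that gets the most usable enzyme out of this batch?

Allow two days, because even red, well-supplemented cells can leave roughly half of this enzyme without heme, and purifying immediately misses the chance to fill it.

On Monday, measure total protein in the clarified lysate and add 0.02 mg hemin per mg. Your expected 900 mg calls for 18 mg. Incubate for 16 hours, preferably chilled and dark.

On Tuesday, remove the precipitate, then run nickel and desalting columns. Anticipate approximately three-quarters occupancy and 50% more heme-bound enzyme. Those estimates rest on limited evidence, so check them against a portion without added hemin.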